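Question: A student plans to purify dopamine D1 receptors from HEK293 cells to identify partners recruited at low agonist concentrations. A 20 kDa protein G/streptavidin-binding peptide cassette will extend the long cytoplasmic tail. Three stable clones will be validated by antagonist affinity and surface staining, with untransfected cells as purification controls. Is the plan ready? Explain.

Model answer: A large addition lies near an interaction surface, where it may block or create contacts in every clone alike. Similarly, a mutant kinase collects at ciliary tips when tagged green but not red, possibly through self-association of the green tag.

Here the cassette might hinder G proteins, so real partners could be missed despite normal binding and staining.

The plan therefore needs a signalling test. On the A2A receptor, this C-terminal cassette reduces agonist potency about 20-fold, probably through weaker Gs coupling, while sparing antagonist affinity. The short N-terminus tolerates it without a signal peptide. D1 may differ, so build both placements and compare full cAMP curves with untagged receptor at similar expression. Use a fusion that retains both EC50 and maximum response.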